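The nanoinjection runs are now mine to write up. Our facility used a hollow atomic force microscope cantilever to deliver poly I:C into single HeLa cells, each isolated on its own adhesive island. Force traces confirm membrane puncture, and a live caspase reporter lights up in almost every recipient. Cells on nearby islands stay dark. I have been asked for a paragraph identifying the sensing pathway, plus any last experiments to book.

Writing "purely cytosolic sensing" would mistake a verified delivery site for the detection site. Dark islands tell me nothing about recipients' endosomes. In HeLa, fast, complete killing also takes endosomal TRIF signalling, which barely kills until PKR lowers the caspase 8 inhibitor cFLIP. I'll book time courses with PKR, TRIF and double knockouts, plus injections after six hours of 20 µM chloroquine. My priority is comparing switchable PKR, bath poly I:C and both, looking for fractional survival below the single treatments' product. For now, I can claim only that cytoplasmic delivery caused apoptosis.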